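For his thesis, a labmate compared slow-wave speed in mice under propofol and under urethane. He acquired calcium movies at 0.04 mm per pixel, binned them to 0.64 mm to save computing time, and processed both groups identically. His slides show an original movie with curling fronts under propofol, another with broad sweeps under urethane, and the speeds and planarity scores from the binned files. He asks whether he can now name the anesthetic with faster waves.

The fronts curl under only one anesthetic, yet every number was computed after sixteenfold binning. Within a large pixel, differently oriented arrival-time gradients partly cancel. That could raise propofol's apparent speed enough to put it wrongly in first place, despite identical processing. It would also raise planarity, so his scores cannot vouch for the comparison.

He should return to the originals and analyze them at 0.04, 0.08, 0.16, 0.32 and 0.64 mm. At every size, he should filter at 0.1–5 Hz, locate upward −π/2 crossings of the Hilbert phase, and assemble waves from scratch. Local speed is 1/‖∇T‖ for arrival times T, and planarity is ‖Σu‖/Σ‖u‖ for the phase's optical-flow vectors u. Both belong on plots against pixel size, alongside wave count and interwave interval. A second pass using local minima will check dependence on the detector.

He can name a faster anesthetic if its lead holds toward the smallest pixels. If the lead changes hands, the thesis should report a scale-dependent ranking. Two example movies cannot tell him which to expect.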